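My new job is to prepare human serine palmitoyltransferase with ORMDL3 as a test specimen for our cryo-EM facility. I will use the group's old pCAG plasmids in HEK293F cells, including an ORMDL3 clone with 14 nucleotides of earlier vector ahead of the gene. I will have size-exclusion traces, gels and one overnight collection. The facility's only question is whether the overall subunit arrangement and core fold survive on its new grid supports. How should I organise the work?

Those 14 nucleotides make me pause. A remnant of that length before the ORMDL3 start codon, in this vector and cell line, is known to give mostly protein that appears shortened at the N-terminus. The purified complex then ignores ceramide, and its map lacks the terminus and the bound lipid. If I were studying regulation, I would reclone without the remnant and keep the native second residue before doing anything else.

But the facility needs only the subunit arrangement and core fold. The affected protein still assembles with the enzyme, and the structure is essentially unchanged outside the N-terminus and lipid site. That holds whether the shortening comes from internal initiation or proteolysis, so I don't need to settle its cause. A new plasmid would give the same answer to this question, and I can follow the ordinary workflow.

First, I'll transfect with the existing plasmids, solubilise the membranes, and purify the complex by affinity and size-exclusion chromatography.

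Second, I'll check that the subunits elute together and take the main peak. A faster ORMDL3 band would be no reason to reject the batch for this purpose.

Third, I'll freeze that material on the new supports and screen for ice thickness, particle distribution and a useful spread of views.

Fourth, I'll collect the data, classify the particles and refine a map. I'll fit the known structure into it and compare subunit positions, transmembrane helices and the catalytic core.

Finally, I'll record which construct I used and model only what the density supports. If the ORMDL3 terminus and ceramide are missing, I won't blame the supports or draw any conclusion about regulation.

I'm keeping the old clone and booking the cells.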